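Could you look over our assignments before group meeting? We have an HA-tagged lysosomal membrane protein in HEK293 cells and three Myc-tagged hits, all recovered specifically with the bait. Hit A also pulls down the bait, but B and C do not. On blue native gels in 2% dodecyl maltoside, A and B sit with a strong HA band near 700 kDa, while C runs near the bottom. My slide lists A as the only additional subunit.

That slide may throw away two real members. B's failed reverse IP is uninformative, because subunits can precipitate one way only. C may have been stripped by 2% detergent while everything else held together.

Here is what I would do.

1. Probe untagged HEK293 membranes with both antibodies. Anti-HA can generate a high band of its own, and your assignments depend on that 700 kDa signal being real.
2. Repeat the native run. If the signals are tag-dependent and still coincide, accept both A and B.
3. Extract at 2%, 1%, 0.5%, 0.2%, 0.08% and 0.04%, holding membrane protein constant, and blot for bait and C. Accept C if it reproducibly joins the bait at lower concentrations.
4. If C never joins, consider tagging its other end, and report it as associated meanwhile.
5. Resolve remaining doubts by depleting a known subunit. Use native and denaturing blots, as assembly can change without abundance changing.

Labs disagree about when detergent causes such losses, and these criteria may not suit every complex, so rely on your own series. For now, mark B as likely and C as unresolved.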